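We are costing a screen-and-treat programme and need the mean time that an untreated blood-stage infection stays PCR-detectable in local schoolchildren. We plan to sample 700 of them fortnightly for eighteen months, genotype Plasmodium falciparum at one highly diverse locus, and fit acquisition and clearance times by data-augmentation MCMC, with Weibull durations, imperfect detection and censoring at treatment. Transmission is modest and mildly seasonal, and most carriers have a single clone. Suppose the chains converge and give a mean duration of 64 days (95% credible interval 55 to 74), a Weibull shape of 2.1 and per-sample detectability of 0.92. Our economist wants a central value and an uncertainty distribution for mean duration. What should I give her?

A Weibull distribution with a mean of 64 days and a shape of 2.1 has a standard deviation near 32 days. A typical infection therefore spans four or five fortnightly visits, and eighteen months covers more than eight mean durations. Only about 3% of fitted infections last less than a fortnight, so neither the sampling interval nor the study length looks troublesome.

Missed detections could split long infections into short ones. At 0.92 detectability, however, two consecutive independent misses have a probability below 1%, and the model already allows for them. Old infections could flicker near the detection limit more than this implies, but if that were common, I would expect many interrupted runs and a lower fitted detectability.

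Reinfection with the same allele could join separate episodes. Even with two infections per child per year and a 5% chance of matching, that would affect about 2% of episodes, well inside the stated uncertainty. Competition between clones during PCR should matter little when most carriers have only one, and mild seasonality should scarcely distort durations that are observed so directly.

Censoring at treatment could be informative if the infections that cause fever would otherwise have lasted unusually long or briefly. Nothing given suggests that treatment removes infections at a rate approaching natural clearance, about once per nine weeks, so I have no basis for an adjustment. The interval of roughly 15% either way is also not suspiciously narrow, since about fifty fully observed episodes would provide that precision.

The economist needs uncertainty in the population mean, which has a standard deviation of about five days. The 32-day spread describes differences between infections and would greatly exaggerate that uncertainty if used in its place.

I would give her 64 days as the central value and the posterior draws of the mean as its distribution, calculated from each paired draw of shape and scale. In a spreadsheet, these are well represented by a lognormal with a log mean of 4.16 and a log standard deviation of 0.076, reproducing approximately 55 to 74 days. I would label it as total untreated PCR-detectable duration per infection in local schoolchildren, and I am reasonably confident it can be used without correction or widening.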